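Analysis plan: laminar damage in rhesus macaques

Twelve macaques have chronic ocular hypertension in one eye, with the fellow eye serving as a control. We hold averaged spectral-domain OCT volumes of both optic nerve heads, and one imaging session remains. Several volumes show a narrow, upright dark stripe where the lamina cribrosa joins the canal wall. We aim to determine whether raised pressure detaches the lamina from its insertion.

Scoring every stripe as a detachment could attribute damage to intact tissue. Collagen in the sclera is birefringent and can shift returning light into a polarization that conventional OCT misses. The resulting stripe survives averaging and can recur in neighboring slices and en face, so those checks cannot settle the matter.

At the remaining session, we will acquire dense volumes of both eyes on a polarization-diversity instrument with balanced reference powers. Its orthogonal complex signals, E1 and E2, yield a conventional-like image, |E1 + E2|², and a polarization-independent image, |E1|² + |E2|². Masked readers will first recover each stripe in the former to establish the correct slice, then inspect that slice in the latter. Stripes that fill in will be scored as artifacts. Those that remain without an overlying shadow source will count toward detachment, after review of both en face images.

Stripes we cannot retest will be reported as suspected defects, with birefringence artifact not excluded. The evidence for this check is sparse and comes from human eyes, so we will record how often stripes vanish in our animals.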